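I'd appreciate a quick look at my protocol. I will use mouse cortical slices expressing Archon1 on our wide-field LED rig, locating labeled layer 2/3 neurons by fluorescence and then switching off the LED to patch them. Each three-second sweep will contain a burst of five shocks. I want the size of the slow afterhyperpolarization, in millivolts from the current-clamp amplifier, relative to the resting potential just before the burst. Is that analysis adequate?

Yes, it is. Fading matters when Archon1 brightness is the measurement: in some wide-field slice imaging it falls several percent within three seconds and can imitate a slow hyperpolarization. That calls for subtracting a matched, unstimulated optical sweep. Your fluorescence only helps you find the cell, and your millivolts come from the pipette, so a dimming image cannot enter the result.

Make your normal checks of resting potential, access resistance and bridge balance. Then average the sweeps and measure the afterhyperpolarization in a fixed window against the pre-burst voltage, just as you planned.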